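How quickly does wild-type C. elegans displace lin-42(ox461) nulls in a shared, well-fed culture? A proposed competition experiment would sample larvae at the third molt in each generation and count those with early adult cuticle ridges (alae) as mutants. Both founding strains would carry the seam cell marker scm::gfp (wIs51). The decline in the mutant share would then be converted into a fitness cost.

Let q be the nulls' share of sampled larvae and p their probability of showing early alae. Wild type contributes none, so the ridged fraction is f = pq, giving q = f/p.

Counting ridged larvae as the mutant total assumes p ≈ 1. That holds for unmarked ox461 nulls, but wIs51 drives their p almost to zero. Mutants would seem nearly extinct from the outset, and dividing by such a tiny p would magnify counting noise.

Found the cultures with unmarked strains, score ridges by differential interference contrast, and use q ≈ f.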